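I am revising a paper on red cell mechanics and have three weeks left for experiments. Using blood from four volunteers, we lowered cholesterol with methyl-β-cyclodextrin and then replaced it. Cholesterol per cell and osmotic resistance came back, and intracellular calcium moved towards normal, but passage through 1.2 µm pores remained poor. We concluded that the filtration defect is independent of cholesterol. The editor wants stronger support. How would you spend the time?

Use it to map cholesterol domains on living cells. Replacement can restore the full quantity of cholesterol without rebuilding the domains that normally favour the rim, and none of your recovered readouts would reveal that.

Draw new blood, because cold storage removes domains, and prepare all three conditions per volunteer. Spin the cholesterol-binding probe mCherry-D4 in medium with 1 mg/mL albumin (20,000 g, 10 minutes). Apply it to suspended cells at 0.55 µM (25 minutes, 20 °C) and rinse gently. Settle them on poly-L-lysine for four minutes, exchange the medium, wait another four, and begin confocal imaging. On a separate coverslip, mark the central domains with 0.75 µM BODIPY-sphingomyelin for 15 minutes.

The decisive step is counting rim and centre separately, since central domains can return alone. Require content, domain number and the rim's share of domains to fall within margins chosen beforehand from untreated replicates.

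Should the rim stay bare, withdraw "independent of cholesterol". With normal haemolysis, volume and shape, your cells would instead help separate cholesterol amount from organization. Word this cautiously, as the evidence is sparse and causation is unproven.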